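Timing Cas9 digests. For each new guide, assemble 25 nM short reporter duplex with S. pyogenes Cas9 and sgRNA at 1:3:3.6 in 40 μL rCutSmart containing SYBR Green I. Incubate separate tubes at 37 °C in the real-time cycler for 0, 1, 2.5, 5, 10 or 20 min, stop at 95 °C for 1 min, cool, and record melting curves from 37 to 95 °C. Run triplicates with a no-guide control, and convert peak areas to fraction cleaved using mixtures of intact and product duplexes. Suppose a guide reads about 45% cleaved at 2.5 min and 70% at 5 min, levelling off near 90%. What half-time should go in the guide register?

I'm borrowing a readout built for clean PCR duplexes, which assumes that the fragments are free to melt and that each species gives its own peak. Cas9 clings to its products, so that could fail. Here, though, the 95 °C step denatures it and releases them. Cas9 also loses activity early in the ramp, so the extra reaction time should be seconds against a half-time of minutes.

Next I wonder whether the strands find their proper partners on cooling. Intact strands could pair with fragments, or the excess guide could capture target strands. Full-length partners anneal first and can displace shorter ones, so intact duplex should largely re-form. The guide could take some product signal, but a proportional loss mostly drops out when I normalise to the plateau, and a plateau near 90% argues against a large loss.

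The method also treats the dye as a bystander, although SYBR Green stabilises the duplex that Cas9 must open. It could shift the absolute rate, so I would attach the conditions to the number, but nothing here suggests that it invalidates a register of guides measured identically.

Taking 90% as the endpoint, 45% at 2.5 minutes is halfway. At 5 minutes, 20 of the 90 points remain, which gives a half-time of about 2.3 minutes, so the readings agree well with a single exponential. I would enter about 2.4 minutes (rate constant roughly 0.29 per minute, plateau 90%), labelled as the apparent half-time at 37 °C with 25 nM duplex and 75 nM Cas9 in rCutSmart with SYBR Green I.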